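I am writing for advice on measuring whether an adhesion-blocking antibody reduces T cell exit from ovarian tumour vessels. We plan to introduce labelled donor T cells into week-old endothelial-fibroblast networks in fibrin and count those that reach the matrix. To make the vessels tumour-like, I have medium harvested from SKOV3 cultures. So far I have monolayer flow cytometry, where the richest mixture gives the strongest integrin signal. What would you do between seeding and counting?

Set the SKOV3 medium dose by perfusion on the chip, starting at one-third. Half or more can boost integrin expression while deforming vessels until flow is unreliable. T cells that never arrive would then look like T cells that cannot exit, and cytometry cannot warn you of this.

1. After 24 hours in complete medium, stop supplemental VEGF and FGF in every group. The one-third recommendation assumes this timing.
2. From hour 48, supply fresh and SKOV3 media at 2:1, with other supplements at their usual final levels. Re-establish a 10 mm head daily in the opposite direction.
3. Around hour 168, verify widened, winding vessels and end-to-end passage of 70 kDa dextran. Dilute further if passage fails or gels detach.
4. Only then compare antibody with isotype control, reporting exits per T cell entering the network.

Rehearse without T cells first, as the limit has only qualitative backing from one colorectal line. Include a lower fraction and matched cell-free medium. Also try retaining both factors, with and without SKOV3 medium, since some laboratories perfuse unconditioned networks without withdrawing them.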